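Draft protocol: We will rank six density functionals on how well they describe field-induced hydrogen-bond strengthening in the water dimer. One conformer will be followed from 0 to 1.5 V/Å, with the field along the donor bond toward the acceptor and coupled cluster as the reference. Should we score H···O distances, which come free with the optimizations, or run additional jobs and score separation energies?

Comments: The cheaper option judges methods on a local by-product of the property of interest. If that by-product is insensitive over the tested range, a method can reproduce it while missing the property entirely.

Here the reference distance stays nearly level while binding increases above 0.5 V/Å. A functional that predicts no strengthening could therefore come first. Score binding energies, with the stretch as supporting evidence:

1. With each method, optimize the dimer and dipole-aligned monomers at the same field, disabling automatic reorientation.
2. Calculate D as the summed monomer energies minus the dimer energy.
3. Rank the functionals on D(F) − D(0), against CCSD(T) at the basis set limit.
4. Check that the donor red shift grows with D at the higher fields. Near 0.5 V/Å, don't penalize a red shift accompanied by slightly weaker binding, because that is the correct behaviour.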